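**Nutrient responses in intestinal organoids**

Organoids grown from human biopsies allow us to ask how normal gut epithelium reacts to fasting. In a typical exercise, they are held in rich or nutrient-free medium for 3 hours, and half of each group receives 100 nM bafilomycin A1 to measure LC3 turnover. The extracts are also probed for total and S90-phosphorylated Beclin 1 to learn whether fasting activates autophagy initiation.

Although added to stop degradation, bafilomycin at this exposure can trigger S90 phosphorylation in well-nourished cells. Treated organoids may therefore supply an inflated baseline. Express phospho-S90 relative to total Beclin 1, and calculate the fasted-to-fed ratio from inhibitor-free extracts alone.

The effect is known from cancer lines, where its prevention by N-acetylcysteine suggests an oxidative origin, but its size in organoids is uncertain. Measure it by comparing fed organoids with and without inhibitor. Repeat that pair after 1 hour in 5 mM N-acetylcysteine. Loss of the increase supports a role for reactive oxygen species.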